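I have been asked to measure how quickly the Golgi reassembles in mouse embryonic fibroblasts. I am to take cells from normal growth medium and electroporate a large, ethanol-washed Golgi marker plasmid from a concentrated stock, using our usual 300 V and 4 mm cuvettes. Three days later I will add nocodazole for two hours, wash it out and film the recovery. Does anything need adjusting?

Nocodazole matters for my pulse if the cells get it beforehand. Overnight pretreatment followed by a large plasmid at 300 V kills most cells in one mouse fibroblast line, where 250 V spares most. Since that varies between labs, with pretreated cells I would try both voltages and count live transfected cells.

My cells, though, will not meet the drug until three days after electroporation. At the pulse they will be untreated, and most untreated cells tolerate 300 V with clean, concentrated DNA. I will run the usual program.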